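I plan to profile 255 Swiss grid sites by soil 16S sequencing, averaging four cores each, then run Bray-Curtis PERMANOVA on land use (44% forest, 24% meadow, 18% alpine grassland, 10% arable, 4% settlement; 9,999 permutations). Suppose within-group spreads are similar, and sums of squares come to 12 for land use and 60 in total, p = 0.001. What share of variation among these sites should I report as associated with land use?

The groups contain roughly 112, 61, 46, 26 and 10 sites. Such imbalance can distort a PERMANOVA test when dispersions differ, especially if a small group is much more variable than a large one. Here the spreads are similar, so that condition is absent. Group sizes still weight the sums of squares, but this is appropriate for describing these sites, and averaging the cores makes each site count once.

Fitting five groups also explains some variation by chance. With 4 of 254 degrees of freedom, that share is about 1.6%, against an observed 12/60, or 20%. The residual sum of squares is 48, giving a pseudo-F of (12/4)/(48/250), or about 15.6. Adjusting for the fitted terms only lowers the share to about 18.7%. The permutations can resolve p down to 0.0001, so they impose no relevant limit.

The figure to report is therefore 20% of the Bray-Curtis variation among these sites associated with land use (R² = 0.20, pseudo-F about 15.6 on 4 and 250 degrees of freedom, p = 0.001). “Associated with” is the right wording, since that share includes any soil and climate differences that accompany land use.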